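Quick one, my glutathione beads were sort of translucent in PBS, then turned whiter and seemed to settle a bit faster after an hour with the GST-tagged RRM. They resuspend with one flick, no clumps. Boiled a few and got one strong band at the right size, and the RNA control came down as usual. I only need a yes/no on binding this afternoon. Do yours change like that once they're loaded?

Yes, glutathione agarose can look whiter and settle a little faster when heavily loaded, probably because the bound protein makes it denser and scatters more light. Easy resuspension argues against precipitation, and your strong band confirms that the protein is on, so go ahead.

For this afternoon's yes/no, run your test RNA against the RRM beads and an equal volume of similarly loaded GST-only beads, keeping 10% of the input for comparison. Clear enrichment over GST alone is a yes.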